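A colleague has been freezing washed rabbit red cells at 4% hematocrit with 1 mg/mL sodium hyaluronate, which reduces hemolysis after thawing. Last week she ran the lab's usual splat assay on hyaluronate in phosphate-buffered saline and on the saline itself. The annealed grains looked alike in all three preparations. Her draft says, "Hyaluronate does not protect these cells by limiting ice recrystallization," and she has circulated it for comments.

Repeat the assay with red cells present before keeping that sentence. An additive that does nothing to ice in saline can still inhibit recrystallization in a cell suspension. The protection was seen in a suspension, so the ice needs to be measured there too.

1. Prepare saline, hyaluronate in saline, washed cells in saline, and hyaluronate plus washed cells. The cells-only group shows whether cells simply get in the way of growing crystals.
2. Hold hyaluronate at 1 mg/mL and match hematocrit between the cell groups. Include the working 4% and a series around it, such as 2% and 8%.
3. Release 6 μL from about 1.5 m onto a slide at −78 °C. Anneal for 20 minutes at −8 °C.
4. Photograph under polarized light and calculate G, the mean size of the ten largest crystals per field. Make at least three independent preparations.
5. Calculate G(hyaluronate + cells)/G(cells) and G(hyaluronate)/G(saline). Cell-dependent inhibition is indicated when the first ratio lies clearly below both one and the second. Test the interaction in a two-way analysis of variance on log G.
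6. Check all four groups in a sucrose sandwich. Add sucrose to 60% by weight, freeze 6 μL rapidly between slides, and image every two minutes for 50 minutes at −8 °C, looking for slower growth in the combination.

If only the combination is active, the draft should report inhibition in the presence of cells that may contribute to protection. Smaller grains would not prove the cause of better recovery, especially if they appeared only above 4%. Hyaluronate plus lysate would help test whether released cell contents are responsible.

The evidence for this behavior is narrow, and rabbit cells may not show it. An inactive combination at 4% would make her argument much stronger. Meanwhile, the sentence should read, "Hyaluronate alone showed no detectable inhibition, and its activity with cells remains untested."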